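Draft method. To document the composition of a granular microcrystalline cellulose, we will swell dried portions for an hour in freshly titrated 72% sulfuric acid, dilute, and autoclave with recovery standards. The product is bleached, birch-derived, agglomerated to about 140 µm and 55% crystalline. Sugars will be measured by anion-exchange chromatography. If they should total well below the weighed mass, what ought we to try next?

Comments. Weak acid is the first thing most analysts would blame, but yours will have just been titrated. Notice instead that it has to travel into a densely built particle. Wherever entry limits a reaction, plentiful reagent can coexist with unreacted target. Inhibitors aimed at the inward face of a membrane protein show this, acting only partly until enough detergent opens the membrane.

Here, tight packing probably delays the acid. The missing mass would then be largely cellulose, and you could wrongly record an impure product with a high hemicellulose share. Some coarse grades do survive the usual hour, despite a crystallinity close to that of easily hydrolysed ones. Milling with longer swelling recovers considerably more glucose, though the evidence is sparse and does not separate the two changes.

1. Centrifuge the hydrolysate and look for a pellet.
2. Ball-mill fresh powder, dry it, and wet 5 mg portions thoroughly with 50 µL of acid.
3. Swell triplicates for one and four hours at room temperature, including an easily hydrolysed control.
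4. Add 1.45 mL of water and autoclave for an hour at 121 °C with standards.
5. Keep the four-hour swell if glucose climbs and xylose and mannose stay level. Falling xylose would mean degradation.
6. If 6–7% is still missing, check lignin and extractives, and report whatever remains unexplained.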